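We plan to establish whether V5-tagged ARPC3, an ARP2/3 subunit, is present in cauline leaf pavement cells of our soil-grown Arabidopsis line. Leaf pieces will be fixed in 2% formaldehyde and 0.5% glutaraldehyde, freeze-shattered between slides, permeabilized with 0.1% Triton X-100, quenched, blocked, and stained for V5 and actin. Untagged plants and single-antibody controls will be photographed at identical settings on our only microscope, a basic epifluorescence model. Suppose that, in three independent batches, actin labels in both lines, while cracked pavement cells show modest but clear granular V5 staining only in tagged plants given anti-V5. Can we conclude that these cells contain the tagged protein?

Let's ask what else could make those granules. Leaves fluoresce on their own, glutaraldehyde adds background that quenching may not fully remove, and a basic epifluorescence microscope collects all of it. But untagged leaves share the same chloroplasts, walls and fixation, and show no such staining at identical settings. Tagged leaves without anti-V5 are also negative, which excludes autofluorescence peculiar to that line. The single-antibody controls likewise dispose of bleed-through from actin.

Next, immunostaining needs antibodies to reach the cytoplasm, and a mature pavement cell has a cuticle and wall that Triton alone will not open. Freeze-shattering supplies the opening, so staining in cracked cells is what we expect. Broken edges might trap antibody, but they would do so in untagged plants too. Because actin labels in both lines, we also know that the negative cells were accessible.

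Could the signal come from elsewhere in the leaf? We lack optical sectioning, but underlying mesophyll would mainly contribute blur, whereas we see clear granules in recognizable pavement cells, with actin to mark the focal plane. The proteins were also crosslinked before shattering, making reproducible transfer from neighbouring cells implausible.

Strictly, the antibody detects the tag, so we might worry about cleavage. However, a free peptide as short as V5 is unlikely to persist and account for the whole signal. Fixation could affect the granular appearance, and our microscope cannot establish association with actin branches or assembly into ARP2/3, but our claim requires neither. Modest intensity is reasonable for a subunit of a fairly scarce complex, and three independent batches argue against a preparation accident.

With those results, an artefact is very unlikely, and we can conclude that these pavement cells contain V5-tagged ARPC3.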